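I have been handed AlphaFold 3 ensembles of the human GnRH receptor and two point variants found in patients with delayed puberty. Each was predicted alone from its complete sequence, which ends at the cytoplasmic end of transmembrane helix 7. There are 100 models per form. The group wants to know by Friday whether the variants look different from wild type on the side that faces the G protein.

What matters most is checking whether anything in the input could occupy the G protein cavity. When a receptor with a long, disordered C-terminal tail is predicted alone, the tail can land there and bias the helices toward opening, however low its confidence. For such a receptor, I would cut after helix 8 and predict again before trusting any distance.

This chain stops at helix 7, and the point variants do not lengthen it. There is no tail to insert, and cutting would only damage the helical core. I will use the models as delivered.

I will measure the Cα distance from 3.50 to 6.36 and pair it with 5.58 to 7.53, since I have no helix 8 to measure from. Each form gets a two-dimensional histogram, with active and inactive structures of this or related receptors marked. If a variant shifts away from wild type, I will propose a G protein recruitment assay. My report will call any shift a hypothesis, because model counts are not equilibrium populations.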